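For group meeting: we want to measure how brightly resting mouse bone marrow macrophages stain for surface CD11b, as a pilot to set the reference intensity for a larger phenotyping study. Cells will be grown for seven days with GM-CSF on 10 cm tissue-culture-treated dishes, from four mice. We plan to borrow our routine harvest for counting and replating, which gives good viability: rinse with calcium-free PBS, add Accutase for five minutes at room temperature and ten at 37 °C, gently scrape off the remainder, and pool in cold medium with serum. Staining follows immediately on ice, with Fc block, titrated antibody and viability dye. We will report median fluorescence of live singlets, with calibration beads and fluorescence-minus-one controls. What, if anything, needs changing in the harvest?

The cytometer will register antibody bound to whatever CD11b epitope is on the surface after harvest. That represents the resting cell only if detachment neither removes nor adds any. Fc block, titration, viability gating and fluorescence-minus-one controls deal with background and dead cells, while the beads calibrate the instrument. None would reveal a change that occurred before staining.

Scraping could damage cells, but good viability and live gating largely answer that. GM-CSF cultures also contain dendritic-like cells and granulocytes. The rinse should remove many of these, and recovering the firmly attached remainder avoids selecting against macrophages, so that part is worth keeping.

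The fifteen minutes in Accutase are harder to dismiss. It contains proteases, and CD11b is an exposed adhesion protein. Whether your antibody's epitope survives is unmeasured, and success in counting and replating says little, since a cell can lose surface protein, remain viable and replace it later. Here, immediate staining on ice would preserve any loss. Detaching cells while warm could also bring stored CD11b to the surface, so even the direction of the bias is uncertain. Because CD11b is abundant, the cells could look convincingly positive, and all four mice could agree, around a shifted median. That might be tolerable for identifying positive cells, but here the intensity itself becomes the reference.

Cold chelation avoids added protease and suppresses trafficking, although it may release these adherent cells less readily. I would therefore replace Accutase with ice-cold calcium- and magnesium-free PBS containing about 5 mM EDTA for 15 to 20 minutes, followed by gentle scraping and washing into staining buffer. In the pilot, harvest a sister dish from each mouse with Accutase and compare live yield and intensity, to check that the cold method does not lose much of the population. Provided recovery is adequate, set the reference with cold EDTA and keep that harvest for the larger study.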